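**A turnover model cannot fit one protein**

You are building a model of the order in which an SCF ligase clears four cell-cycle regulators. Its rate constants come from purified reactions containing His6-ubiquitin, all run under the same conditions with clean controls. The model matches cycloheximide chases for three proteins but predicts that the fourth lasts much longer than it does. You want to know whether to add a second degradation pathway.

**Possible cause:** The fourth rate constant may be artificially low. Tagging ubiquitin with His6 can impair modification of particular substrates, so three good fits do not validate the fourth input. Rescaling all the rates cannot remove a selective error.

**Check first:** Assay the outlier and one efficiently modified protein with equal concentrations of tagged and untagged ubiquitin, leaving the E2 and other conditions unchanged. Sample at 0, 2, 5, 15, 45 and 90 minutes. Using substrate antibodies, quantify the unmodified band U below saturation, and take the initial ligase-dependent slope of 1 − U(t)/U(0).

**Action:**
- When only the outlier speeds up, remeasure all four with untagged ubiquitin and refit before adding a pathway.
- When both speed up alike, suspect a general fault in the tag or stock.
- When neither changes, investigate the E2, folding, ligase binding and priming modifications.

**Caution:** This bias is thinly documented, and its size is unknown, so replace rates with measurements. Even rapid modification in a tube does not prove that this ligase controls turnover in cells.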